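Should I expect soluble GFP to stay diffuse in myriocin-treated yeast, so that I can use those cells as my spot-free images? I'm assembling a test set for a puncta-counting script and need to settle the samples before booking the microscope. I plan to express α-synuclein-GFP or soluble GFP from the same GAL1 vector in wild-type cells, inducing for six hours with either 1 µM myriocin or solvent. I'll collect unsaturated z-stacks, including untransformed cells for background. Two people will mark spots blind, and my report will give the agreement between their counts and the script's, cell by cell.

A yeast cell entering galactose with myriocin starts making GFP while its sphingolipid supply runs down. Over six hours its growth slows, its membrane organization and trafficking change, and it may induce GAL1 less strongly. Those changes matter to α-synuclein, which binds membranes and can collect with stalled vesicles. Soluble GFP folds independently and has little affinity for lipids, so I expect it to remain spread through the cytoplasm and nucleus.

The cell is then probably pelleted, mounted and left under a coverslip while someone finds focus. It may run short of oxygen or sugar, and its cytosol may acidify, which is more likely to dim free GFP than to cluster it. Its vacuoles may also have changed shape, squeezing fluorescent cytoplasm into patches that resemble spots. An occasional sick cell could contain a real focus or autofluorescent granule. So I would expect mostly spot-free images, without promising that of every cell.

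Would those exceptions damage the test? They would if the treatment label defined the correct count as zero. Here, however, the reference is what two blinded people mark in each cell. A real focus in a GFP cell gets marked, and the script is credited for finding it. A bright patch between vacuoles that the readers reject but the script counts is exactly the kind of error the test should reveal. The comparison holds whatever myriocin does to the biology.

Weaker induction is similarly tolerable, since untransformed cells show where background lies and dim cells are useful test material. Unsaturated stacks preserve bright puncta and catch those outside a single focal plane. Even if the drug produced far more spots than I expect, the solvent-treated GFP cells already provide another source of diffuse images, so a preliminary trial would not change which samples you prepare.

Book the microscope with the samples as planned, and let the cells both readers score as zero be your spot-free images.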